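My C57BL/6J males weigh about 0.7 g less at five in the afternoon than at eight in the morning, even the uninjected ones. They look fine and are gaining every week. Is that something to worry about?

No, that's the normal daily rhythm. Mice do most of their eating and drinking in the dark, so on a standard light cycle they are heaviest around lights on, with a full gut. They then sleep through much of the day while losing water, urine and feces. A drop of 0.7 g is about 2 to 3% of an adult male's weight, which is well within the usual swing. Seeing it in the uninjected mice, along with steady weekly gains, is just what you'd expect.

It only matters for your measurements, because the swing can be as large as a week's growth or a modest treatment effect. Weigh at the same time each day, ideally within an hour and before injecting, and use that time for dosing weights and for the baseline of any weight loss endpoint. If your records already mix the two times, compare mornings with mornings and afternoons with afternoons.

I'd only look closer if a mouse failed to regain the weight overnight, kept falling over several mornings, or looked hunched or ruffled. Otherwise, carry on as you are.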